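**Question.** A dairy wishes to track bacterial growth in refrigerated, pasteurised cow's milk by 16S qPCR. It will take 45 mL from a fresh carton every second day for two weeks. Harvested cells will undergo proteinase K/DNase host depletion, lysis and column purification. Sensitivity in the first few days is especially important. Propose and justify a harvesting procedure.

**Model answer.** Harvesting must separate rare cells from a large excess of suspended protein. Centrifugation can concentrate both, and once they are compacted together, a dispersing agent may no longer achieve what it would have in the original liquid. The protein may then compromise later steps.

Pasteurised milk retains its casein. If carryover weakens the signal, early samples could be indistinguishable from blanks, and growth would appear to begin later than it does. In raw milk undergoing this depletion, EDTA added before the first spin prevents a casein clot and gives three to four times as much signal as brief EDTA treatment of the pellet. The probable explanation is less interference with proteinase K. Heating alters milk proteins, however, and the advantage is unestablished in processed milk.

I would therefore provisionally bring the milk to 30 mM EDTA before harvesting, adding 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE to each sample. I would then pellet the cells at 13,000 × g for 20 minutes at 4 °C. A pilot on replicate aliquots from one carton would compare this with pellet treatment, using blanks and template dilutions. Unclotted pellets and lower Ct values would support early addition, which should then be used unchanged for the whole fortnight.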